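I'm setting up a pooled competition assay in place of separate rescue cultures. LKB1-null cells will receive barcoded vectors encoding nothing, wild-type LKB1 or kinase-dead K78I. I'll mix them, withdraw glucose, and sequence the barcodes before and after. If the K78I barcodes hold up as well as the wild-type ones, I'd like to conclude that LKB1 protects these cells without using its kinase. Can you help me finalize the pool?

Your only catalytic mutant is K78I, which by report still has some 10% of wild-type activity. Its barcodes could persist through that activity, and deeper sequencing would not distinguish this from scaffolding.

Give the inactive D194A allele its own barcodes, and match LKB1 protein levels between constructs before mixing. Calculate each construct's change in abundance relative to empty vector. Provided that wild type protects, protection by K78I alone suggests that residual activity is enough. Base any claim of kinase-independent survival on the D194A barcodes holding up too.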